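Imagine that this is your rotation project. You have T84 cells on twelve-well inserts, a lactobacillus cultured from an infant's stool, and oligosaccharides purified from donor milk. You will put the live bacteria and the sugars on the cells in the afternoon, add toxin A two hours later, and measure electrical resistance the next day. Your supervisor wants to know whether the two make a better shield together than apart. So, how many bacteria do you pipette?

Think about a hundred thousand per milliliter. The familiar ten million or more can erase the very cooperation you are looking for. That starting figure comes from few strains, so check yours: go tenfold from 10³ to 10⁸ cfu/mL, with and without sugars, always with toxin. Include sugars alone, and keep the dose where the combination beats the summed separate effects by most.

Could you choose from toxin-free resistance instead? No, because an overloaded monolayer can look fine until challenged. Could you discard the yellow wells? No again, because cultures at pH 5 may be your protective ones.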